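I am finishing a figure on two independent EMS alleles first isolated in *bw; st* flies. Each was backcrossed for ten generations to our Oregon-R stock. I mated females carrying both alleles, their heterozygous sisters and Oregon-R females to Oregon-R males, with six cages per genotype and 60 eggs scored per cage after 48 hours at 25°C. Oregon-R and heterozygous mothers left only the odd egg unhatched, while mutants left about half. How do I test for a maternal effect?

The usual approach is to compare hatch rates directly, and its flaw is that a subfertile background can make the answer depend on the control. Inbred *bw; st* mothers may lose around half their eggs very early, although the evidence is narrow and each stock needs checking. When a parent hatches much worse than heterozygous sisters, you need timed embryo staging, analyzed with and without the background's arrest class.

Your alleles, however, now sit in Oregon-R, and those mothers hatch almost everything, just as the heterozygotes do. You have already checked the relevant background and found it healthy. Go ahead with the direct comparison.

1. Calculate each cage's hatch rate as one minus its unhatched count divided by 60. Your 360 eggs per genotype are ample for a difference this large.
2. Plot all six cage values for each genotype, with their mean. Include both controls so that readers can see their agreement.
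3. Fit a logistic regression to the hatched and unhatched counts per cage, with maternal genotype as the predictor. Use quasibinomial errors if cages vary more than binomial sampling allows.
4. Make the three pairwise comparisons. Sort the P values from smallest to largest and test them against 0.0167, 0.025 and 0.05, stopping when one misses its threshold.
5. Give the mutant's shortfall against each control in percentage points, with 95% confidence intervals. The two estimates should be close.

If the mutant falls below both controls, describe a partial maternal effect on hatching. Combining independent alleles covers unrelated recessive mutations that survived backcrossing, and the wild-type fathers ensure that no embryo is homozygous mutant. Put both details in the legend. You could stain embryos later to learn what the gene does, but this figure can stand on the counts you have.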